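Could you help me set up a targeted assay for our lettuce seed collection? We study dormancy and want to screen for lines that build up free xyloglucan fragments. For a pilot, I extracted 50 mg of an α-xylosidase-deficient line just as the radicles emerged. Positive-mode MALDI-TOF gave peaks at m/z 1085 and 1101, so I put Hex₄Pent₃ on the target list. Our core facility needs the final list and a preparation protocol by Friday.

The usual practice is to collapse those peaks into one target as sodium and potassium adducts, but that could make your screen miss the main product. An oxidized sodium adduct also falls at 1101. This form can accumulate in germinating Arabidopsis seeds without α-xylosidase. Whether lettuce behaves likewise needs testing, so I would extend your pilot as follows.

1. Prepare seeds in 70% ethanol with no glycanase. Spin, dry the supernatant, and dissolve it in water. Treat an unmodified standard identically to expose preparation artifacts.
2. Request size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid, coupled to high-resolution negative-mode electrospray. This measures the sugars without attached metals.
3. Most importantly, list every deprotonated target with a partner 15.995 Da higher. Start with 1061.341 and 1077.336, plus 1223.394 and 1239.389 for one more hexose.
4. Collect MS/MS on the heavier targets. The transition from 1077 to 941 supports reducing-end oxidation, because the normal 120 Da cross-ring loss has grown to 136 Da.
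5. Score each confirmed form separately across lines, relative to sucrose if it proves stable.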